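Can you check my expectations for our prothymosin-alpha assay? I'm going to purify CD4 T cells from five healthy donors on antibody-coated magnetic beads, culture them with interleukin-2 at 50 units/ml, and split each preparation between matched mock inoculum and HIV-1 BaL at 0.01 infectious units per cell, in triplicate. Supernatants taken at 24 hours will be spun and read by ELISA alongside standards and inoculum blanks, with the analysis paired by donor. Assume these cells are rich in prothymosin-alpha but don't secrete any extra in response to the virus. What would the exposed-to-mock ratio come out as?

The ratio should come out close to 1, with donors scattering on either side. Both arms will probably contain some prothymosin-alpha from ordinary cell turnover, but in similar amounts.

Since the cells are rich in the protein, virus-induced death could in principle raise the exposed reading without any secretion. That would need appreciable extra lysis within your sampling window. At 0.01 infectious units per cell, at most about 1% of cells are infected in the first round, and probably fewer, because BaL needs CCR5, which only a subset of CD4 T cells express. One replication cycle takes roughly a day or more, so at 24 hours there has been little spread, and few of even those infected cells will have died. Their contribution should be small beside the background death, typically a few percent or more, shared by both arms.

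Spinning removes intact cells, the inoculum blanks account for protein added with the virus, and pairing cancels donor differences in baseline release. Expect no meaningful difference between exposed and mock supernatants.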